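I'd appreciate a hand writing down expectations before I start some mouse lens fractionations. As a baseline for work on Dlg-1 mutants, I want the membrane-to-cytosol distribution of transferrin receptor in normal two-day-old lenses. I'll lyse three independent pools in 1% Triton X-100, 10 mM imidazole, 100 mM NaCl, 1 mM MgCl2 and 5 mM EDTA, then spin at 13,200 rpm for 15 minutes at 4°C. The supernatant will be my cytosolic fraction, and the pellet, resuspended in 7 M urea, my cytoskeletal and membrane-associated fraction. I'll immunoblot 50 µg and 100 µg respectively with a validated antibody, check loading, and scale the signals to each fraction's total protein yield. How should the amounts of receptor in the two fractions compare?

The blot reports how much transferrin receptor ends up in each tube, so the prediction depends on what the extraction does to it. The receptor is a transmembrane protein of the plasma membrane and endosomes, and essentially none should be free in the cytosol. However, 1% Triton X-100 dissolves most of those membranes, and receptor in detergent micelles will not sediment in a 15 minute microcentrifuge spin. The supernatant therefore contains cytosol plus solubilised membrane proteins, while the pellet holds nuclei, cytoskeleton and detergent-resistant material.

For the pellet to dominate, more than half of the receptor would have to resist extraction. Lens fibres do have cholesterol-rich membranes and an extensive membrane skeleton, which could retain some. But transferrin receptor is a standard marker of Triton-soluble, non-raft membrane, so retention on that scale is unlikely. Even with no cytosolic receptor at all, the supernatant would give a strong band.

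The unequal loading is handled by dividing each signal by the micrograms loaded and multiplying by that fraction's total protein. Abundant crystallins dilute the receptor in the supernatant lane, while the pellet lane represents a much larger share of its fraction, so the raw bands may look closer than the scaled totals.

The expectation to write down is that most of the receptor will be in the supernatant labelled "cytosolic", with little or none detectable in the pellet. That ratio measures Triton solubility and cannot give a membrane-to-cytosol distribution. The fractions can be renamed Triton-soluble and Triton-insoluble if detergent resistance in Dlg-1 mutants is of interest. For a true membrane comparison, homogenise without detergent, clear nuclei at low speed, and spin at about 100,000 × g for an hour, which should put nearly all the receptor in the pellet. Distinguishing surface from endosomal receptor would require surface biotinylation or imaging.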